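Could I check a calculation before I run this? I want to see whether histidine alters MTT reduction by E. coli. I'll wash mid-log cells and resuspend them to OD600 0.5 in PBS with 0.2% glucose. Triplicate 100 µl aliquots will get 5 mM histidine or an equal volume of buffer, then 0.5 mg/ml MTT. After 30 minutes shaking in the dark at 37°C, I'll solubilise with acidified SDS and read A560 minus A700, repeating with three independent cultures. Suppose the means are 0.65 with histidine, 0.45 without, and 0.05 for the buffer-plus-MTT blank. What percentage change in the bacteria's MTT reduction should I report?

I'd start by removing the background, which leaves 0.60 with histidine and 0.40 without. That uses one blank for both groups, so I need to ask whether histidine could produce colour without bacteria.

To explain the whole difference, it would have to raise the blank from 0.05 to 0.25. Thiols and ascorbate readily reduce MTT, but histidine's imidazole is a poor reductant, and it does not absorb at 560 nm. I would expect very little reaction in 30 minutes, in the dark and near neutral pH. Even an extra 0.02 would only move the result from 50% to 45%. A cell-free histidine well would confirm this cheaply.

I also wonder about pH, since it affects both metabolism and formazan colour. Free-base histidine at 5 mM should barely shift PBS, although the hydrochloride could lower its pH noticeably, so I'd use a stock adjusted to match the buffer. Both groups then receive the same acidified SDS.

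Could histidine simply produce more cells? That would take about 50% more biomass averaged over the incubation, which is implausible for washed cells in an incomplete medium over half an hour.

I would therefore report a 50% increase in MTT reduction, calculated as (0.60 − 0.40)/0.40 × 100, or 150% of the control. I'd describe it as increased dye reduction under these conditions, since it does not imply 50% more viable bacteria.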